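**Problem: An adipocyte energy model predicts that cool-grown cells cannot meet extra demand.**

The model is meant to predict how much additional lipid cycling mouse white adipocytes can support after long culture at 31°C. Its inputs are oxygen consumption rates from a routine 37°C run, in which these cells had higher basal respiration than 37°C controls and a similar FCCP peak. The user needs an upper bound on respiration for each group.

**Likely cause:** Such inputs can arise when cool-adapted cells are warmed for measurement. Their basal rate stays around 2.5 times that of controls at either temperature, but a maximum that exceeds controls at 31°C can match them at 37°C. The model may therefore inherit a false shortage of reserve.

**Remedy:** Remeasure both groups together at each temperature. Calculate each bound as peak FCCP rate minus rotenone/antimycin rate, per unit of DNA, and use the 31°C values for simulations at 31°C. Until then, mark capacity and reserve as unknown rather than assigning both groups one ceiling.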